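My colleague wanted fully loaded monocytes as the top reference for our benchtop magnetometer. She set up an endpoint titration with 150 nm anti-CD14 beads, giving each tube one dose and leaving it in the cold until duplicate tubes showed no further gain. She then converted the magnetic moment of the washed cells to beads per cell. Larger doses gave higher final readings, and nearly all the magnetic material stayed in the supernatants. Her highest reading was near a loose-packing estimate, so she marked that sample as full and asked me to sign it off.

The final load rose with dose even though nearly all the beads stayed free. A full surface would give the same load however many more beads were offered. These tubes may instead have run out of a small fraction of beads with enough suitably oriented antibody. The magnetometer counts good and poor binders alike, so a strongly magnetic supernatant does not show that usable beads remain. Her reference could be only a third to a half full.

Before signing, I would ask her to load the cells in successive rounds.

1. Prepare five tubes, each with a million monocytes in 100 µL of cold PBS containing BSA, and a matching set of CD14-negative cells.
2. Add 70,000–200,000 beads per cell, using this product's count per microgram.
3. Keep the tubes at 4°C for 30 minutes, with gentle mixing every 10 minutes.
4. Spin at 300 × g for 10 minutes, remove the supernatant, and resuspend with fresh beads. This exchange is the essential step. Stop the first tube after one incubation, the second after two, and so on.
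5. Wash each sample twice by centrifugation, count the cells, and read the moment against bead standards containing cells.
6. Subtract the matching negative control, since nonspecific binding grows with time. Accept as full the level at which another round adds nothing. Three rounds may well be enough.

The packing estimate cannot replace this check. Close packing permits about 0.91 × 4R²/r² beads for cell radius R and bead radius r, but reasonable choices of radii and packing fraction move the answer severalfold.

Support for repeated loading comes from a narrow range of reagents, and additional rounds also add dose and time. She should therefore include one uninterrupted incubation matched for both. If fresh beads fail to raise her highest reading, it stands. Until then, it should be labelled as an apparent plateau at its stated dose.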